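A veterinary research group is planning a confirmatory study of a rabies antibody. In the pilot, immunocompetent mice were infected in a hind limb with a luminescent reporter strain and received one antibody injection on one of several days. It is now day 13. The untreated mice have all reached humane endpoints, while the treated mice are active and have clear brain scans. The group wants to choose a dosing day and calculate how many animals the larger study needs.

The usual approach is to enter today's survival fraction into a power calculation, but that fraction may be far too high. One dose can merely postpone disease. Virus may keep replicating in the limb while the brain looks clear, then rebound two to three weeks after dosing. Even immunocompetent mice can die more than two months after infection, so a study sized today could be badly underpowered.

Obtain the estimate as follows.

1. Above all, follow every survivor for months. Four months is a reasonable choice. Early health should barely raise your forecast, because delay and protection both predict it.
2. Keep dosing days separate, covering times before and after nervous system invasion as shown by imaging. Expect earlier dosing to protect better, but check, since there is thin evidence of exceptions.
3. Measure antibody half-life and calculate the fraction remaining as 0.5^(days since dosing/half-life). Rebound is possible with a third to a half still present.
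4. Image each animal's limb, spine and brain throughout. New or rising brain signal can precede illness by days.
5. Add treated mice lacking adaptive immunity. Similar rebound timing in intact mice suggests that host control has failed.
6. Compare an equally neutralizing antibody with disabled Fc effector functions, since neutralization alone predicts survival poorly.
7. Test apparent cures by quantitative RT-PCR. Imaging can miss burdens below roughly 10,000 viral transcripts per microgram of brain RNA.

Then choose the dosing day from final survival, and run the power calculation across that estimate's confidence interval, because small pilots are imprecise. Findings on relapse and timing differ among laboratories, so confirm them with your own virus, antibody and dose. Repeated dosing or vaccination may change the pattern, and nothing here justifies delaying human post-exposure prophylaxis.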